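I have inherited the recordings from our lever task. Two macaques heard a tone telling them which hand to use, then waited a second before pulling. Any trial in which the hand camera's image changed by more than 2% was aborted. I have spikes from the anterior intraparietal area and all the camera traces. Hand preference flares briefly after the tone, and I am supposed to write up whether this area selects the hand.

Ordinarily I would compare firing on left and right trials and call the difference selection, but that treats an accepted trial as a motionless one. The threshold only caps movement size. A tiny twitch of the instructed hand could pass, and its motor command or sensory feedback could produce this flare.

So my first question is whether the hands give away the instruction. I will reference each hand's luminance and centroid to values from before the tone, since a later reference could hide an early twitch. For each monkey separately, using accepted trials only, I will predict the instructed hand with cross-validated linear discriminant analysis across the tone and delay, and compare accuracy with shuffled labels. Then I will lay each hand's traces beside the neural time course.

If a monkey's motion predicts the hand, I must call its flare possibly movement-related. My selection claim needs the flare to appear in a monkey whose motion is uninformative. Even matching timing would only be a correlation, and excluding isometric tensing would take electromyography.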